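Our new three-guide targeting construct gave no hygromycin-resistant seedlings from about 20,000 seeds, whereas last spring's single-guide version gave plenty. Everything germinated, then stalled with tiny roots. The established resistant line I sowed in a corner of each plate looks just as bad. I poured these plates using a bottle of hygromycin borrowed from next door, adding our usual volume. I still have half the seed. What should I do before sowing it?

Check the concentration on that borrowed bottle. Your resistant control stalled too, so the plates probably had too much hygromycin, and the construct is still untested. Stocks commonly come at 50 or 100 mg/ml, so your usual volume could have doubled the dose.

Sow the resistant line and wild type on 0, 15, 25 and 50 µg/ml, ideally using fresh stock. After 7 to 10 days, choose the lowest dose that separates them clearly. Poor growth without antibiotic means remaking the medium. Then sow your remaining seed in two batches, with both controls.

If the original seedlings are alive, move the greenest to antibiotic-free plates and PCR any that recover. Start some plants for another dip as insurance.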